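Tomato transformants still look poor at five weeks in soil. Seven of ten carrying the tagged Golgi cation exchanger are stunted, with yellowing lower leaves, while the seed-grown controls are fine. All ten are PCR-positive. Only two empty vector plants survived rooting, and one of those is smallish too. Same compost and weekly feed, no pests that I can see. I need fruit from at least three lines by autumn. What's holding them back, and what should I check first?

My best bet is carryover from tissue culture, especially weak roots sitting in compost watered for bigger plants. Yellow lower leaves fit poor nutrient uptake, and the small empty vector plant hints the same way. A transgene effect remains possible, because seedlings aren't a fair comparison and two vector controls are too few. Start by tipping out a few plants and looking at the roots.

1. Sparse or brown roots in wet compost indicate poor establishment. Remove leftover agar and rotten roots, repot with about a third perlite, and bury the stem deeper to encourage new roots. Water each pot only as it dries.
2. If the roots look healthy, check nutrition. Uniform yellowing of old leaves suggests nitrogen shortage, so give half-strength complete feed at each watering. Yellowing between green veins suggests magnesium, so spray Epsom salts at 10 g/L weekly. Check runoff first, aiming for pH near 6, and flush if conductivity is well above the controls'.
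3. The exchanger may be disturbing cation balance. Compare expression in all ten by tag blot or RT-qPCR, since PCR only shows presence. If the highest expressers are the sickest, send matched leaves for mineral analysis, including Mn, Ca, Mg and K, and favor low expressers. Your three healthy plants could be silenced, so test before relying on them.
4. Tomato regenerants are often tetraploid and then set seed poorly. Check by flow cytometry or compare guard cell chloroplast counts with your controls, and prioritize diploids.

Judge recovery by new growth over two to three weeks, as old leaves may stay yellow. Meanwhile, pot the healthy three into 10-liter containers and root side shoots from every line you can. Cuttings that grow normally point to the original roots as the problem, and valuable lines that still struggle can be grafted onto seedling rootstocks.

For autumn fruit, keep five or six independent expressing lines, vibrate open flowers every day or two, and allow about eight weeks from pollination to ripening.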